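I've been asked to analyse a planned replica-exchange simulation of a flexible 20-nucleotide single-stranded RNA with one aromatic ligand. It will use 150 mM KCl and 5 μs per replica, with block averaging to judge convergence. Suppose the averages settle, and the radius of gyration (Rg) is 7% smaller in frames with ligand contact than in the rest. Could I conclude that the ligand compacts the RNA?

What exactly is "the rest"? It's a group defined by an outcome, failure to bind, and that outcome may depend on the very property I'm measuring. When one group collects the compact shapes and sampling is limited, the other can look swollen. The two then differ without either showing what happens when the partner is absent.

So my ligand could be sitting on already folded strands, leaving stretched ones as my reference. I'd be crediting it with compaction it never produced.

Disordered proteins give me grounds to check. Their unbound frames can be roughly 1 Å more expanded than a separate apo simulation, enough to explain the entire gap, and probably through this sort of capture. Convergence checks can miss it, so settled averages won't rescue me. I don't know that RNA behaves the same way.

As planned, I could say only that the two sets of frames differ. I'll request an RNA-only run with matching force field, salt, box, ladder and duration, and measure bound Rg against that. If unbound frames exceed it by something near 7%, the original gap proves no compaction. I'll also examine size and structure together. In proteins, compact helical states can grow while mean Rg stays put, so here I'll map Rg against helical base stacking in both ensembles.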